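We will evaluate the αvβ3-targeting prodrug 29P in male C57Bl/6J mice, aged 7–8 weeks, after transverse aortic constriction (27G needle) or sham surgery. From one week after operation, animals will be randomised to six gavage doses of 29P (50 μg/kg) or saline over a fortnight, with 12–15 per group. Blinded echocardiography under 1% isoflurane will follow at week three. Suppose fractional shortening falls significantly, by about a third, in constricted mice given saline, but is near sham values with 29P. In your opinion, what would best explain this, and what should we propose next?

Constriction with a 27G needle imposes substantial pressure overload, and losing about a third of fractional shortening by three weeks is credible. The main alternative to a drug effect is that the treated mice happened to receive looser bands, since severity varies between operations. However, allocation is random and follows surgery, so the surgeon cannot favour either group. With 12–15 animals each, a chance imbalance large enough to erase the whole deficit is unlikely. Echocardiography is blinded, and both groups share the anaesthesia and gavage.

Integrin αvβ3 is expressed on angiogenic endothelium, and low concentrations of ligands directed at it can promote VEGF-driven vessel growth. An overloaded heart fails partly because its capillary supply lags behind myocyte enlargement, so improved vascularisation is a plausible mechanism. Effects on fibroblasts or myocytes could also preserve contraction, and fractional shortening cannot distinguish among these routes.

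The next study should therefore measure capillary density, perfusion, myocyte size and fibrosis, and test whether endothelial β3 deletion removes the benefit. Serial echocardiography, starting before dosing and continuing after withdrawal, would show whether 29P prevents or reverses the decline and whether the benefit lasts.

The best explanation is that 29P protects systolic function under pressure overload, possibly by supporting capillary growth, and I would propose this study of mechanism and durability next.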